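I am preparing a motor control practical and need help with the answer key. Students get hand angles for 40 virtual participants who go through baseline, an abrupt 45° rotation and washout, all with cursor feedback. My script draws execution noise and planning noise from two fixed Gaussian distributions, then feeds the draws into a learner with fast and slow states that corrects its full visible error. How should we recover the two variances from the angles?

Fit the ordinary constant-variance two-rate model, because it matches your generator. In people, fast planning noise appears to grow with the fast state, so that fit can overstate execution noise and understate planning noise. Your draws come from fixed distributions, which rules out that dependence.

Let A be the diagonal retention matrix, b the error sensitivities and u the required compensation. Set c = [1, 1]ᵀ, F = A − bcᵀ, g = −b and Q = s²I, assuming each state gets its own planning draw. For each participant's angles y, update the state mean m and covariance P:

```
S = cᵀPc + σ²
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Initialize the states as your script does. Choose A, b, execution variance σ² and planning variance s² to maximize the summed log density of y under N(cᵀm, S). Put the generating values in the key, and use the spread of the recovered estimates to show students how much sampling error to expect.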